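Why would a dependable reagent falter on real samples? In sequencing library preparation, the enzyme mix USER II readily opens free hairpin adapters, yet cuts little product when added straight to a finished ligation. Something carried over probably inhibits it, though the component is unknown.

PCR for a sheep respiratory mycoplasma can also fail on nasal swab DNA, then succeed when that extract is diluted. Background DNA is possibly responsible. Each reaction receives more than its target, so its performance on clean material is a poor guide.

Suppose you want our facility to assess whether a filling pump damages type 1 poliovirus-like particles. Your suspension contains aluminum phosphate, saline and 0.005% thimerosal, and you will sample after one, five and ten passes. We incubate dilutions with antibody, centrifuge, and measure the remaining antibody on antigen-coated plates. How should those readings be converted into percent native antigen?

Your supernatant, like the ligation or swab extract, delivers leftovers to a sensitive reaction. Its thimerosal can depress the top of the curve and change the slope, possibly by damaging the coating antigen or antibody. Because this assay is competitive, the error runs opposite to a missed PCR positive. Against a preservative-free standard, you could overestimate antigen and approve a harmful pump.

Those other methods rely on cleanup or dilution, whereas ours relies on a matched control. Before pumping, reserve some complete suspension, thimerosal included, at 4 °C. We will dilute it identically beside your samples and fit them with its plateaus and slope. Since pumping is an untested stress for this method, we will confirm that they follow that shape, then report 100 × reference EC50/sample EC50.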